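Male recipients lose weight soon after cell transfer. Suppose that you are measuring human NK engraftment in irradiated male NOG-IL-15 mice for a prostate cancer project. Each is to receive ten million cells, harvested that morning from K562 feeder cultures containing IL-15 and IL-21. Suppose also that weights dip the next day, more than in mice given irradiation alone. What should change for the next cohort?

The cells were still in cytokines on the morning of injection. In females of this strain, such cells cause transient, donor-dependent weight loss, which washing and resting prevents without lowering engraftment. Try that first in males. Wash the cells and withhold every cytokine, IL-15 included, for the last 2–4 days, beginning with two. Males may respond differently, and labs' results vary, so compare rested and cytokine-fed halves of one washed culture for weight and blood engraftment. Unless resting fails, use it for the next cohort.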